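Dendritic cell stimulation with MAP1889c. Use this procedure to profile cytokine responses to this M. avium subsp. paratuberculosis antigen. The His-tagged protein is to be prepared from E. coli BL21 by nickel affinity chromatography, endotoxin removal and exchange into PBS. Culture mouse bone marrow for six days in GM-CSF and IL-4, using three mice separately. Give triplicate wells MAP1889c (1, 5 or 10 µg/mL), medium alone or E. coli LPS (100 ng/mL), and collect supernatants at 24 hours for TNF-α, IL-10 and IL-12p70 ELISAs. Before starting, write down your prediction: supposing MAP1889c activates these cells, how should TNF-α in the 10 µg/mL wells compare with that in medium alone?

Unstimulated bone marrow dendritic cells release little TNF-α. Once activated through innate receptors, they secrete it within hours, and it remains readily measurable in the supernatant at 24 hours. The LPS wells will show whether each culture can respond.

A protein made in E. coli raises the question of residual endotoxin. The preparation includes a removal step, however, and any remainder would push TNF-α upwards too. That bears on attributing an observed response to the protein, but it cannot reverse a prediction that already supposes the protein activates the cells. IL-10 induced alongside may restrain TNF-α production, but it generally builds later, after much of the TNF-α has been released.

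TNF-α should therefore be clearly higher in the 10 µg/mL MAP1889c wells than in medium alone, in the cultures from all three mice.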